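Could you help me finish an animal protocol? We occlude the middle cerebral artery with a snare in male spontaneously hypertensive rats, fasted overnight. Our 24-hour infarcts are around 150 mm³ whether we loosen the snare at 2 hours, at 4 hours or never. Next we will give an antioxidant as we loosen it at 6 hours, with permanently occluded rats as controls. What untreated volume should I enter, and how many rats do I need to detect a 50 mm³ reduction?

Enter about 225 mm³, or 1.5 times your permanent volume, and add a vehicle group released at 6 hours.

Your plateau shows that reopening no longer rescues tissue. It cannot show whether reopening later does harm, and in this model late reflow can push the infarct well past the permanent value. Leakage through a damaged blood-brain barrier is a possible but unproven cause. A drug that saved 50 mm³ could therefore look worse than your proposed controls.

1. Randomize rats to drug with 6-hour release, vehicle with 6-hour release, and permanent occlusion, and include some shams. Judge the antioxidant against the released vehicle group.

2. Pilot the untreated groups first. The expected excess rests on limited evidence and results differ between laboratories, so check it in yours. Any intermediate or later release time needs its own pilot.

3. For 80 percent power at a two-sided 5 percent level, use n = 16 × (SD / difference)² + 1. A starting SD of 45 mm³ gives 14 rats per group. Update this from the pilot and allow for exclusions.

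4. Match anesthesia and feeding. Check glucose before release, because it rises when fasted rats eat between operations.

5. Confirm reflow by eye, and collect every brain 24 hours after occlusion began.

6. Calculate volume as the sum of (contralateral hemisphere area − surviving ipsilateral area) × slice thickness. Do not expect this correction to erase the excess. Report swelling separately as the contralateral to ipsilateral hemisphere ratio, which drops below 1 with edema.

7. If released controls exceed the permanent group, look for increased swelling and undamaged shams before blaming technique. If the two match, verify that the arteries reopened.

Limit your conclusions to 24 hours. Residual edema may contribute, and a larger early infarct does not establish greater lasting tissue loss.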